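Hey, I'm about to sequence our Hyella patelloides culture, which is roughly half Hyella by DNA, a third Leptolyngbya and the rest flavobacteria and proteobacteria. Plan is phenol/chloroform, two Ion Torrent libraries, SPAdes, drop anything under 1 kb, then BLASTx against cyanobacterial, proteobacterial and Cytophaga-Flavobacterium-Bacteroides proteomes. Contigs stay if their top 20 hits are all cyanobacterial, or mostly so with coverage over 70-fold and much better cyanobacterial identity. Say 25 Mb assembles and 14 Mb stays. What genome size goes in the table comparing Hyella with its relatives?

No size should go in yet, because that 14 Mb is almost certainly Hyella plus much of the Leptolyngbya genome.

Your filter should remove most flavobacterial and proteobacterial sequence, but Leptolyngbya is a cyanobacterium too. At a third of the DNA it should assemble well, and its contigs will return all-cyanobacterial hits and pass without ever facing the coverage cutoff. Leptolyngbya genomes run to roughly 5 to 9 Mb, so it could account for around half of what you keep. That range is too wide to fix by subtraction, and the mixture would inflate your gene counts as well.

Bin the contigs by coverage, GC content and tetranucleotide frequency, then assign the bins using marker genes and similarity to Pleurocapsales versus Leptolyngbya genomes. Coverage alone may not separate them, since their shares of the DNA are fairly close. CheckM should show most single-copy markers twice in the 14 Mb set and once in a clean bin. Report the length of the Hyella bin as a draft size, with its completeness and contamination.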